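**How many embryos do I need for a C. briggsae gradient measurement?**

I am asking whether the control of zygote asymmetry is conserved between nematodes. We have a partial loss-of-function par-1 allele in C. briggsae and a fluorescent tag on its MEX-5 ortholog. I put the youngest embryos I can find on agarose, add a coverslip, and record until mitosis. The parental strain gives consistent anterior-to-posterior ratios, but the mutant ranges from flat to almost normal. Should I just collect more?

**Best answer**

Change which embryos you collect first. Yours are being squeezed while they establish polarity. In C. elegans, wild type generally tolerates that, but a weak polarizer can respond erratically. Consistent controls therefore don't clear your mount, and a larger sample won't remove an artifact.

Let the zygotes polarize in the uterus. Have the pad ready, dissect, mount promptly, and check them in transmitted light straight away. In both strains, keep only those whose maternal pronucleus had already started migrating when the coverslip touched down, including older zygotes that haven't passed nuclear envelope breakdown. Seeing two pronuclei is insufficient. Skip young or doubtful embryos, and never let them age into eligibility on the slide.

Image the midplane at envelope breakdown, subtract untagged background from fixed anterior and posterior windows, and divide anterior by posterior.

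This advice rests on experience with one C. elegans par-1 mutant, so it is only a precaution in your species. You can check it by comparing the mean and scatter of early-mounted and late-mounted mutants, all measured at breakdown.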